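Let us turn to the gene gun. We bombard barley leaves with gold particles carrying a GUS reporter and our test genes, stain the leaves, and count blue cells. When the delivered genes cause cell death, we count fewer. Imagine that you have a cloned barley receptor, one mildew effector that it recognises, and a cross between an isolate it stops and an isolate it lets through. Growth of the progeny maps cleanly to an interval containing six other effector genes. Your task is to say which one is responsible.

A hasty screen could clear all six genes with the right one among them. You would shoot each with the receptor, see plenty of blue cells, and blame the map. Yet a cross reveals only what differs between the parents. Both may make the recognised effector, while the successful parent also makes a suppressor. To see a protein prevent death, you must first provoke death.

So begin with that known effector. Where does it map? Do its presence, sequence or expression follow the phenotype? An intact, expressed copy in the successful parent hints at suppression. Had it been inside the interval, with variation explaining everything, you could worry less. Had you no known effector, blank pairings would eliminate nobody.

Now clone both parental alleles of every candidate that differs at all in protein or expression, without signal peptides for an intracellular receptor. Confirm that receptor plus effector removes blue cells, and lower the receptor dose if it does so alone. Use barley, because other plants may lack its signalling partners.

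Here is the part to write down. Your very first session includes four kinds of shot. Receptor alone gives count B. Receptor with effector gives D. Receptor with each allele asks about recognition. Receptor with effector and each allele gives S, and asks about suppression. Coat the plasmids together, fix the effector dose, balance with neutral DNA, and repeat without receptor to reveal toxicity or effects on GUS.

Shots vary, so replicate them and compute (S − D)/(B − D) within each leaf batch. Zero means no rescue, and one means full rescue. If only the successful parent's allele brings some blue cells back, and neither allele changes the baseline, you have evidence for a suppressor. If only the stopped parent's allele causes receptor-dependent loss, you have ordinary recognition.

Finally, ask whether the tested alleles predict growth across your isolates. Other variants remain untested, and binding cannot classify them, because unrecognised proteins can bind too.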